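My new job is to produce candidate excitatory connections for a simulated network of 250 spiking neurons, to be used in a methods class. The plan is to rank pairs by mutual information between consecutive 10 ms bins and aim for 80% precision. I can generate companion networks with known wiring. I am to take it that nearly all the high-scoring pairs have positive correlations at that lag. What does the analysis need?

Mutual information rewards any dependence, whether a spike makes the other cell more or less likely to fire. That causes trouble in simulated networks where many top pairs are anticorrelated. Most such pairs are unconnected, so they force the threshold up and real excitatory synapses fall below it. There I would attach the correlation's sign to each score and keep the positive pairs.

Here, though, almost all the leading pairs are positive already. Signing would leave their scores untouched and remove only a few entries. With so little crowding to relieve, I lose little by using the ordinary ranking.

First I'll binarize each train, writing 1 for any 10 ms bin containing a spike and 0 otherwise.

Next, for every ordered pair, I'll count the four combinations of the sender's state in one bin and the receiver's state in the next. Dividing by the total gives the joint probabilities p(a,b), and the row and column sums give p(a) and p(b).

The score is the sum of p(a,b)·log2[p(a,b)/(p(a)p(b))] over those four combinations, with empty ones contributing zero. I'll score the two directions separately, skip self-pairs and sort from highest to lowest.

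To set the cutoff, I'll run the same calculation on a companion network with matching parameters and duration, and find the lowest threshold at which at least 80% of accepted pairs are true excitatory connections. A second companion will give me an estimate of precision that is independent of that choice.

Finally, I'll apply the cutoff to the class network. The handout should call the accepted pairs candidates and explain that a synapse that goes unused during the run won't be found.

I'm going ahead with unsigned mutual information as planned.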